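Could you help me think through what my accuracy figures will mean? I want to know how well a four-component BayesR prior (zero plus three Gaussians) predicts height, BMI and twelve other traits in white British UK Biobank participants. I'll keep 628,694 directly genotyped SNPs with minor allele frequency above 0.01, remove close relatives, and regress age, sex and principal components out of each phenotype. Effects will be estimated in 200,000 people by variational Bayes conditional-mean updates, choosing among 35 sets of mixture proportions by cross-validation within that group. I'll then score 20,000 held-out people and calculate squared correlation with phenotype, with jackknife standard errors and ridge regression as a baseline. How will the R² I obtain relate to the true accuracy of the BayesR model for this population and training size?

Let's separate the accuracy of the score we fit from the accuracy that an exact BayesR fit would reach. We measure the first directly, so we need to ask whether that measurement is inflated and whether our fit falls materially short of the second.

Inflation would need information shared between training and testing. We choose the mixture proportions entirely within the 200,000, so trying 35 settings gives us no advantage in the held-out group. Close relatives are removed, ancestry is restricted and principal components are regressed out. A little fine-scale structure may remain, particularly for socially patterned traits, but it is unlikely to contribute much for traits like height and BMI.

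In the other direction, variational Bayes understates posterior uncertainty and can give one SNP an effect that full sampling would share among correlated neighbours. That matters for fine-mapping. For prediction we add the effects together, and correlated SNPs stand in for one another, so the score changes little, especially at array density. The grid is similarly forgiving, because accuracy is usually fairly flat near the best mixture and we select on prediction itself. A substantial loss would need poor convergence or a grid that misses the plausible architectures, and nothing here suggests either.

That leaves ordinary sampling error. With 20,000 test people, we get a rough standard error of 0.004 at an R² of 0.10 and 0.005 at 0.35. Jackknifing the paired difference from ridge should be tighter, since both scores are evaluated in the same people.

So our R² should be an essentially unbiased estimate of the fitted score's accuracy and a close estimate of BayesR's accuracy, generally within about 0.01, with any computational loss likely to be small. It applies to covariate-adjusted phenotypes in white British UK Biobank participants, using these SNPs and 200,000 training samples, which is what we set out to measure.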